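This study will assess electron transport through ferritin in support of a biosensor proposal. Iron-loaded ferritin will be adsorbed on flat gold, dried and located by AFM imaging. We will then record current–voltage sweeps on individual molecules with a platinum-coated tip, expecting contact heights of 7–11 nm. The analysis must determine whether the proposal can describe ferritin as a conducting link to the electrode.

Current alone will not count as evidence of transport. On some setups, insulators pass current at tip heights up to about 20 nm, well outside tunnelling range, perhaps through leakage between tip and substrate. The limit differs among laboratories and can be just a few nanometres, so we will establish ours.

Silica and gold reference particles spanning 5–40 nm will be measured with the tip, force and substrate used for ferritin. Bare-gold sweeps before and after each series will verify the tip and mark the maximum measurable conductance. Every sweep will be assigned the measured height of the contacting tip above the gold, rather than a nominal diameter.

We will plot the slope near zero bias against height and identify where silica stays at the noise while gold particles stay high. Ferritin will be classified qualitatively within that range alone. If it passes current there, the proposal will describe it as conducting. If every molecule lies below that range, the proposal will list transport as a question still to be answered.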